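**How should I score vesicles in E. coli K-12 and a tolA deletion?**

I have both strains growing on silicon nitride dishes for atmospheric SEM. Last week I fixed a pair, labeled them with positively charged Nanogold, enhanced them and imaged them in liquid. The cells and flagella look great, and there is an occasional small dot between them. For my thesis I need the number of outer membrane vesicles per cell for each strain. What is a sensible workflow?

**Best answer**

The natural first move is to collect more fields and count those dots. That risks undercounting so badly that the strains look alike. Sharp flagella do not prove that vesicles are detectable. Surface gold seems to leave too little metal on a vesicle, even after ten minutes of enhancement.

You need to stain the lipid as well, using a modified NCMIR counterstain. Set aside two days and a fume hood. Everything is at room temperature except the overnight incubation, and "wash" means three changes of distilled water, three minutes each.

Begin with 30 minutes in 1% paraformaldehyde plus 3.5% glutaraldehyde in 0.1 M phosphate (pH 7.4). Rinse, label for 20 minutes with 6 µM positively charged 1.4 nm Nanogold, wash, gold-enhance for 10 minutes and wash again.

Next comes the part that brings out the vesicles:

1. Rinse with 0.15 M cacodylate containing 2 mM calcium chloride (pH 7.4).
2. Give the dish 20 minutes in that buffer with 2% osmium tetroxide and 1.5% potassium ferricyanide, then wash.
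3. Switch to filtered 1% thiocarbohydrazide for 20 minutes, then wash.
4. Osmicate again with 2% aqueous osmium tetroxide for 30 minutes, then wash.
5. Keep it overnight at 4 °C in 2% aqueous uranyl acetate, then wash.
6. Finish with 2 minutes in 0.4% lead citrate and a last wash.

Image under roughly 10 mg/mL glucose, a radical scavenger, at 30 kV and up to about 20,000×. Score vesicles both per cell and per 100 µm².

Your tolA strain is a known overproducer, so compare it with and without counterstain before believing any low number. This matters because support for the stain is qualitative, from a single species, and the fraction it misses is unknown. Also stain medium alone to spot precipitates, and verify budding by negative-stain TEM. Anything beyond roughly 2–3 µm from the film is invisible, so total output needs a supernatant assay.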